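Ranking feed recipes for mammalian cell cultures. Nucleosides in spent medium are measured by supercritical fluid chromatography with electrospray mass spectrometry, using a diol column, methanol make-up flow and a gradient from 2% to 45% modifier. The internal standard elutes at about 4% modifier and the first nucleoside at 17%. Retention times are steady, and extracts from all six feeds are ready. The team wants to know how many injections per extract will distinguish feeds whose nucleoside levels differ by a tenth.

Try starting the gradient at about 13% before budgeting injections. The standard currently emerges in almost pure CO2, where the spray can pulse and scatter peak areas despite make-up flow and steady retention. Every concentration is calculated by dividing by that area. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). If the standard triples your injection scatter, averaging it away takes about nine times as many injections.

The 13% start sits a few points below what the first nucleoside needs, provided the 17% figure allows for gradient delay. Evidence for the gain is preliminary, so inject spiked medium about six times each at 2% and 13%. Compare the RSDs of the standard's raw area, the nucleoside areas and the ratios.

Check that early nucleosides stay resolved. If the standard merges with the solvent front, or the ratios are noisier than the raw nucleoside areas, substitute a labelled nucleoside that elutes among them. Then choose the replication from the new ratio RSD and the variation between cultures.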